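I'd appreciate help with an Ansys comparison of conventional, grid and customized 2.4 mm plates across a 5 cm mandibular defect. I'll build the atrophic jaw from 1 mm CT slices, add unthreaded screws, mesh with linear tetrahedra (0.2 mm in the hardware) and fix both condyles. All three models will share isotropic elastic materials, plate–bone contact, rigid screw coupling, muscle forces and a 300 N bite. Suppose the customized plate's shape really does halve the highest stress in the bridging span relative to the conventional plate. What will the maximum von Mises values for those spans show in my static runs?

Let's sketch the load path first. The muscles and the 300 N bite bend and twist the plate across a 5 cm gap, so stress in the span depends mainly on its section and on notches such as empty holes. We need to know whether anything in the model could distort that by a factor approaching two.

We might worry about the mesh, because linear tetrahedra have constant strain, are too stiff in bending and blunt surface peaks. But 0.2 mm gives us roughly ten to twelve elements through a plate of this class, and about forty around a screw hole. As a rough estimate, we might underread a rounded notch by 10 to 20 percent and a smooth bar by less. Even if the conventional plate read 20 percent low and the customized one were exact, our ratio would only move from 0.50 to about 0.63. Erasing the advantage would require missing half the conventional peak, which is unlikely at this resolution. Thin grid struts would be somewhat less well resolved.

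We should also consider the artificial peaks that rigid couplings and contact edges create. These could dominate a maximum taken over the whole assembly, but they fade within a few millimetres, and we are reading the free span. The fixed condyles are farther away still, and they affect the loading of all three designs in broadly the same way.

So we should expect the customized span's maximum von Mises stress to be about half the conventional one's, with more confidence in that ratio than in the absolute values. The supposition doesn't tell us where the grid plate will rank. We should define the span identically in each model, clear of the coupled holes, and one local refinement with quadratic elements will tighten the numbers.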